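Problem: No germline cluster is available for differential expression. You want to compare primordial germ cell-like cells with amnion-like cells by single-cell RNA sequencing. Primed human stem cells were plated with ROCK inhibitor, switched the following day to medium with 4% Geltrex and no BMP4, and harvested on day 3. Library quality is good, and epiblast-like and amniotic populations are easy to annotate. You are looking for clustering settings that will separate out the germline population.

Reclustering is unlikely to help, because those cells were probably never made. Matrix first added a day after plating gives the two populations you found. Obtaining germ cell-like cells alongside amnion requires earlier addition, and neither denser seeding nor a thicker gel bed substitutes for it.

Repeat the culture at 30,000 cells/cm² on a 1% Geltrex coat. Two hours after plating, change gently to cold-mixed mTeSR containing 4% Geltrex and 10 µM Y-27632. The ROCK inhibitor stays until 24 hours after plating. From then on, feed daily with 4% Geltrex medium alone.

Before paying for more libraries, stain a parallel well on day 3 for TFAP2C, SOX17 and NANOG together. Only a few percent of all cells will carry all three, so plan to capture several thousand cells to recover a hundred or more for your comparison.

Why the timing matters remains unknown, and your line's best interval may differ. Stain wells started at 2, 12 and 24 hours, and sequence the condition with the highest positive fraction.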